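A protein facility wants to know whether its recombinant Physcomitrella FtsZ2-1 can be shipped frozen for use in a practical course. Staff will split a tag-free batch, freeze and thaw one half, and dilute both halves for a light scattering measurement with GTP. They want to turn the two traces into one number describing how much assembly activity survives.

Compare the halves in 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol, using KOH to exclude inhibitory sodium. The reason follows from what reaches the detector.

Approximately, S = B + A + F, where B is background from buffer and unassembled protein, A comes from aggregates and F comes from filaments. Subtracting a matched sample without GTP leaves ΔS = F + ΔA. This measures assembly only if ΔA is negligible and the protein remains available to polymerize.

A conventional neutral FtsZ buffer undermines both requirements, because the moss protein aggregates there. Raising KCl precipitates it as well. Fresh and thawed samples could then look alike simply because the assay damaged both. Alkaline buffer with modest salt keeps A small, giving ΔS ≈ F.

Measure 7.5 µM protein at 350 nm and 25 °C, ten minutes after adding 5 mM GTP. Report R = ΔS(thawed)/ΔS(fresh) as a relative index, since bundling also affects scattering. The buffer is not extensively validated, so verify GTP-dependent filaments by microscopy.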